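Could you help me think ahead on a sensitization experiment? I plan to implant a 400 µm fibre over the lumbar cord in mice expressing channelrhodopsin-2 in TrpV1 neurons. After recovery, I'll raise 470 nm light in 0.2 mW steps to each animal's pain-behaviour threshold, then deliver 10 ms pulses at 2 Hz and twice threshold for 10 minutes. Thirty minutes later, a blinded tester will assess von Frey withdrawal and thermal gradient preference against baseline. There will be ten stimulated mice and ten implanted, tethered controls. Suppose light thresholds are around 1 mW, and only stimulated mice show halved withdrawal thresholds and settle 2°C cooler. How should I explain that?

From the cord's perspective, the light is a small load. Pulses of 2 mW at a 2% duty cycle average 40 µW, with 490 ms for heat to disperse after each. Thermal irritation would require warming by degrees, whereas a rough estimate here is a tenth of a degree or less. The total of 24 mJ also makes photochemical injury unlikely. Illuminated opsin-negative mice would confirm this, but light alone is a poor explanation.

A channelrhodopsin-bearing terminal experiences something much stronger: 1,200 pulses at twice the intensity that evokes pain behaviour. It repeatedly releases glutamate and peptides onto dorsal horn neurons, whose responses summate and whose synapses strengthen. The earlier threshold search is brief by comparison. Once the light stops, the channels close within tens of milliseconds, but the potentiation can readily outlast the 30-minute wait. Meanwhile, the mouse settles from tethering and transfer, which controls also experience without becoming sensitive.

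The best explanation is therefore activity-dependent central sensitization driven by TrpV1 afferents. Halved withdrawal thresholds indicate mechanical hypersensitivity, and settling 2°C cooler is consistent with increased avoidance of warmth, both persisting after the input has ended and without any skin injury.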